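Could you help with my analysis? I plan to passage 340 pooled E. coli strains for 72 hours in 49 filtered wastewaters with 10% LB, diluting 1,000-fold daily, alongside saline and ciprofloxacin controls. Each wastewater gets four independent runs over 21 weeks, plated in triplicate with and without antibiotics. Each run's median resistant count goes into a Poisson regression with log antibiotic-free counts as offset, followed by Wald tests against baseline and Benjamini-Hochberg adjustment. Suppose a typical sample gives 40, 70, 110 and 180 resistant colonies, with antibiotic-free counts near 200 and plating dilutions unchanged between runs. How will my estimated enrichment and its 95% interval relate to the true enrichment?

Your four runs give resistant fractions of about 0.20, 0.35, 0.55 and 0.90. With similar offsets, the model estimates their mean, 0.50, and divides it by the baseline fraction to give enrichment. Extra variation doesn't in itself bias that mean, but the interval depends on the Poisson assumption that variance equals the mean.

Your counts average 100, so the model expects a standard deviation of 10. The observed value is about 61, a variance roughly 37 times too large. Counting error in the antibiotic-free plates, which the offset treats as exact, is only about 7% and cannot explain this. More likely, small fitness differences compound over roughly 30 generations, so each run ends with a different strain mixture. Taking the median of three plates cannot remove that variation.

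Poisson regression will report a standard error of about 0.05 for the log resistant fraction, whereas the scatter between runs implies about 0.30. Four runs estimate that scatter imprecisely, but even a twofold excess variance would matter, and yours is far beyond that.

Your enrichment estimate should therefore be roughly centred on the true mean enrichment, though noisy, while its interval will be about six times too narrow, leaving aside baseline uncertainty. With a well-measured baseline of 0.10, for example, you would report 5-fold enrichment with an interval of about 4.5 to 5.5. Such intervals would contain the truth only about a quarter of the time, and Benjamini-Hochberg adjustment cannot repair the overly small p-values. Use quasi-Poisson or negative binomial regression with the same offset and small-sample inference, or analyse log enrichment per run with t intervals, accounting for run where controls are matched. Expect realistic uncertainty of roughly twofold or more, and compare against saline before attributing enrichment to the wastewater.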